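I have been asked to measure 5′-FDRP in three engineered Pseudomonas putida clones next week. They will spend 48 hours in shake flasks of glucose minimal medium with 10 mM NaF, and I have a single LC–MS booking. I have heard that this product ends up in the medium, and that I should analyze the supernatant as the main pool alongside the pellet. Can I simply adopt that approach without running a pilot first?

Yes, I can. With this host, product, and exposure, 5′-FDRP builds up in the supernatant and hardly any is recovered from cells. A pilot would be worthwhile for another organism or sugar phosphate, less fluoride, or an incubation under 2 hours, and none of those applies to me.

I should not let healthy-looking flasks talk me out of it. Fluoride at 10 mM damages these membranes within a day, and growth need not show it. I think seepage from compromised cells is likely part of the story, with room for export by intact ones, and I would collect the same tubes for either.

For each clone, I need 2 mL before fluoride and at 2, 24, and 48 hours, spun at 5000 × g for 10 minutes. I will run the medium, the cell wash, and the pellet extract, plus spiked pellets to correct for what handling loses. My standards must cover submicromolar levels.

I will use the booking for the full experiment and put the supernatants first in the queue.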